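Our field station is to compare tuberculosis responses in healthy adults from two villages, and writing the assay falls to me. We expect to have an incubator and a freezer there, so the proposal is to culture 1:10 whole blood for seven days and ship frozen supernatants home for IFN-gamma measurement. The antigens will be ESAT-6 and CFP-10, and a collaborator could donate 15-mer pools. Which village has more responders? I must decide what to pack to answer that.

Free pools are tempting, but they could make both villages look almost unresponsive. At 3 µg/mL per peptide, they leave most probably exposed adults with next to no IFN-gamma in this particular culture, despite working well in overnight ELISpot. Whole recombinant proteins give readings in the hundreds to thousands of pg/mL and roughly double or triple the number of responders. So the essential thing to pack is protein.

First, I'll obtain recombinant ESAT-6 and CFP-10, with an unrelated protein from the same production system at a similar endotoxin level. That control matters because contamination might account for part of the stronger response.

Second, I'll rehearse at home, since the gap isn't consistent across laboratories. A few known responders and a few people without TB exposure will give blood for seven-day cultures with the pools, the TB proteins and the unrelated protein. I'll also run the pools overnight, so that a bad batch can't mislead me. If the unrelated protein stimulates, or the unexposed people react, I'll track down the contamination or cross-reactivity before we travel.

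Third, I'll fix the positive threshold using unexposed donors. They need to come from outside these villages, where I can't assume anyone is unexposed.

Fourth, at the station I'll mix one part blood with nine parts medium and set up 1 mL cultures containing 5 µg of a single protein. Everyone gets unrelated-protein and unstimulated wells too. Supernatants go into the freezer on day 7.

Finally, I'll use one format for both villages, because otherwise a reagent difference could pass for a population difference. If peptides were all we could get, we'd need to arrange cell isolation and overnight ELISpot at 3 µg/mL each. Barring a convincing day 7 peptide result in the rehearsal, I'm packing the proteins and leaving the pools for ELISpot.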